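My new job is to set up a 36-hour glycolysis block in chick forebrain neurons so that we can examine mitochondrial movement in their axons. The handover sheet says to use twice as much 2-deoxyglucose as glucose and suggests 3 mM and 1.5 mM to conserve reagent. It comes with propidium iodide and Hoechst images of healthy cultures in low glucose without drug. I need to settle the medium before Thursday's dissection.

Reassuring images like these come from neurons whose transporters and hexokinase have no competitor to deal with. They cannot tell me whether the same glucose will suffice once 2-deoxyglucose arrives. Keeping the proportions is no protection either. Mouse hippocampal neurons can tolerate 10 mM glucose with 20 mM inhibitor, yet tend to die more as both are scaled down, perhaps because the remaining glucose flux gets too small. I could mistake mitochondria stalled in dying axons for a regulated response.

That trend has only modest support, and I cannot assume the doses transfer to chick. I will therefore try glucose/inhibitor at 10/20, 5/10 and 1.5/3 mM for 36 hours. Each gets two companions at the same glucose, one with nothing added and one with mannitol instead of inhibitor. Across separate dissections, I will compare the fraction of Hoechst-positive nuclei that take up propidium iodide.

My final medium must add no death through 60 hours and must lower NADH/NAD+ at around two hours. If survival is poor, my first adjustment will be more glucose.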